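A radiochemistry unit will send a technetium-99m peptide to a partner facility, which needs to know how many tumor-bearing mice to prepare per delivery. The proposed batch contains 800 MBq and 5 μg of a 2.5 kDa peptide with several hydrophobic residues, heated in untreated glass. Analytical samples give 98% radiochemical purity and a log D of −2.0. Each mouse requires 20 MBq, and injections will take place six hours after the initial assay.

A purity value comes from sampling liquid and dividing the product signal by the total signal in that sample. Anything attached to the vial enters neither the numerator nor the denominator. Purity can therefore be excellent while most of the product is unavailable.

Let A be the starting activity. After withdrawal, with all readings corrected to the starting time, it is split into removed activity L and retained activity W, so A = L + W. Define recovery as R = L/A. Of the removed activity, a fraction P is the desired tracer, and a fraction D = 0.5^(t/6) survives for t hours. For a dose d, the number of animals is therefore

N = A × R × P × D / d, rounded down.

Assuming R = 1 gives 19 mice. Yet hydrophobic regions can bind a few micrograms of peptide to glass even when the whole complex strongly prefers water, and generic surface capacities can underpredict that loss at least twofold. The provisional assumption should be R below 0.2, giving three mice at most. This is a thinly supported planning value, but no other term is so uncertain.

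To measure and raise R, label 5, 15 and 30 μg in silanized vials, include an untreated one, and reproduce the intended volume and heating. Assay L and W for each, without presuming that treated glass releases everything.

Increasing the mass m, in micrograms, also changes molar activity, which is S = A/(1000m/M) for molecular weight M and A in MBq. Here, 15 μg gives about 130 GBq/μmol initially and half that at injection. A lower S is not necessarily worse. Modest carrier probably occupies sites outside the tumor, while excess blocks the tumor itself, so uptake can peak between the extremes. Locate that range by biodistribution in the partner's model, recording the mass per mouse, before removing any unlabeled peptide.

Choose a mass within that range that gives consistent R, confirm it with a full-scale delivery, and use that R to calculate the number of mice.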